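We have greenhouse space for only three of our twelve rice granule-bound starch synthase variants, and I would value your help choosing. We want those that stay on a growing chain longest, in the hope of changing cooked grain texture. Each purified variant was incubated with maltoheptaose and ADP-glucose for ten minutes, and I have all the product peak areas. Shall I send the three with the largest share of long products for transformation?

Hold the shortlist, because your ranking may reward faster reuse of released products. Barley's enzyme accelerates about threefold and appears to turn processive near eight glucose units, just beyond your acceptor. Rice may differ, so measure each variant's rates across lengths at equal, subsaturating concentrations. Rerun each with maltotriose and, separately, an acceptor past any jump, probably eight to ten units. At equal glucose incorporation, compare both profiles with simulated one-addition-per-binding growth using those rates. Favor variants whose excess multiple additions on the long acceptor persist when extrapolated to zero conversion.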